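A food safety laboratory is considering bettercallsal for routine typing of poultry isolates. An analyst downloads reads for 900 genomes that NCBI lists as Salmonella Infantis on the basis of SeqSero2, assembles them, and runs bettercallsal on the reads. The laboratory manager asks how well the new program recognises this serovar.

The natural first move is to count every answer other than Infantis as an error. That assumes NCBI's calls are what SeqSero2 would give in this laboratory. They may not be, and a discrepancy of several percent could supply most of the supposed errors. The rate is poorly established across serovars, so the analyst must measure it.

She should run SeqSero2 on all 900 assemblies and compute the fraction of matching calls for each pairing of NCBI, local SeqSero2 and bettercallsal. After setting aside likely mixtures, she should look for a block that both local programs assign to the same other serovar.

SISTR's core genome label might still say Infantis, but it only names the nearest reference, whose antigens may differ. If phase 1 flagellin is disputed, she needs a fliC tree containing undisputed isolates and references for both serovars, plus clusterings of core allele profiles and gene content. She relabels the block if these support the local calls, and leaves it unresolved if only genome similarity does. The manager receives concordance figures, since bettercallsal's reference labels also derive from NCBI.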